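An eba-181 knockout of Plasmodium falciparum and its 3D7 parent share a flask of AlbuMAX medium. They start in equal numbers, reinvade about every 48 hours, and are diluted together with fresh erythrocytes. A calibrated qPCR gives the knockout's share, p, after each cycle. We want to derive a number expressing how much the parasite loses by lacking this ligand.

Suppose knockout and parent multiply K-fold and W-fold per cycle in medium m. Dilution affects both equally, so after n cycles:

ln[p/(1−p)] = starting log ratio − n·s(m), where s(m) = ln(W/K).

Both multiplication rates can depend on the supplement, and nothing makes that dependence cancel. A tiny s(AlbuMAX) therefore permits a large s(serum). Few ligands have been examined, so measure both.

Adapt each line separately for two cycles to 0.5% AlbuMAX II and to 10% human serum. Compete them in both simultaneously, estimate each s as the negative slope, and test the cycle-by-medium interaction.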